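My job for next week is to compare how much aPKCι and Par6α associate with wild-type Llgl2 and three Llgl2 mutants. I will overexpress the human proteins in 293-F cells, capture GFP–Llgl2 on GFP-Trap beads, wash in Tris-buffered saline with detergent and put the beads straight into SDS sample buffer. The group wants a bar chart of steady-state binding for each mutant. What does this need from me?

The beads go from the last wash directly into SDS, so the isolated complex is never incubated with ATP. That settles the one special concern I would have with these proteins.

If I were timing regulated release, I would be adding ATP to washed beads, and ATP alone knocks off most of the aPKC–Par6 within minutes. I would then preload with Mg-ADP so that there was room to see Cdc42 and Crumbs act. Here I have no release reaction and no rate to measure, so preloading has nothing to fix.

What I need is an evenly handled pulldown. I will use equal amounts of lysate, keep everything cold and match the number and length of washes. A GFP-only sample will show nonspecific binding, and input lanes will reveal differences in expression. I will blot for aPKC, Par6 and GFP within the linear range, divide each partner's signal by captured GFP–Llgl2 and express it relative to wild type across independent transfections. I will run the ordinary pulldown as planned, with no ADP step.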